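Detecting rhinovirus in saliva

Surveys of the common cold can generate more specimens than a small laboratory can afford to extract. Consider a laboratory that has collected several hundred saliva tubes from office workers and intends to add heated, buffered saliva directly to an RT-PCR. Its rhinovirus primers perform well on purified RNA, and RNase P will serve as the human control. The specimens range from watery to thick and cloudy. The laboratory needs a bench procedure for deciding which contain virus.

The critical moment is the transfer into the reaction. Uneven specimens are normally mixed before sampling, but in crude saliva this lifts particulates that appear to inhibit amplification. The apparent loss of target can reach a hundredfold or more, turning positives into negatives. Proceed as follows.

1. Heat the closed tube at 95 °C for 30 minutes and let it cool.
2. Add an equal volume of 2× TBE-Tween, and complete all mixing now.
3. Stand the tube upright at room temperature for at least five minutes. Substitute a brief spin only if you have validated it.
4. Keeping the tip above the sediment, transfer 5 µL of supernatant into 15 µL of master mix.
5. Never vortex, flick or pipette-mix between wells. If the sediment rises, repeat the wait.

The basis for this procedure is narrow, resting on spiked SARS-CoV-2 samples and SYBR Green chemistry, and findings elsewhere are inconsistent. Confirm it with your own virus and reagents before screening. Establish a cutoff from your standard curve and detection limit, and check that the primers work in saliva, since success on purified RNA does not guarantee this. Then add inactivated virus, at about a million genome copies per mL, to a few dozen negative salivas before heating. Keep donors separate, because pooling conceals their differences. Assay each in replicate, mixed and settled, and compare the proportions detected and the delays (observed minus expected Ct). At full efficiency, the apparent fold loss is 2 raised to the delay.

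Even with careful handling, some specimens lose their viral signal while RNase P amplifies normally, and their appearance will not identify them. A separately spiked aliquot reveals interference more directly. When that spike fails, or infection remains likely despite a negative result, extract the RNA or obtain a swab. Further dilution and extra heating are not dependable remedies.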